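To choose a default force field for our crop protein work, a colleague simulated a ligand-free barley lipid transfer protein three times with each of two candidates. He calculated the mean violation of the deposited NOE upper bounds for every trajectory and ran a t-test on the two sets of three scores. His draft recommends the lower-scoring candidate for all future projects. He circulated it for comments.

The scores need recalculating first. An NOE reflects the whole population of molecules, so judging each trajectory alone penalizes a force field whose runs explore complementary conformations. For every restraint, merge the equal-length runs as R = [mean(r^−p)]^(−1/p), with each run's distance r averaged using that same exponent. Take p = 3 for windows up to about the tumbling time and p = 6 for much longer ones. Then average max(0, R − bound) over all restraints.

Next, he should sort the violations by size. If the worst share a residue, its assignment needs checking, because one mislabeled aromatic ring could decide the outcome. Any justified correction applies to both candidates, with scores shown before and after.

Even then, the draft can only say which ensemble better fits this barley protein, and whether that holds when each run is dropped. His error bars omit differences between proteins. A laboratory default calls for dozens of varied proteins and a mixed-effects model with force field fixed and protein random. He should also assess J-couplings, hydrogen bonds and compactness, since improving one can worsen another.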